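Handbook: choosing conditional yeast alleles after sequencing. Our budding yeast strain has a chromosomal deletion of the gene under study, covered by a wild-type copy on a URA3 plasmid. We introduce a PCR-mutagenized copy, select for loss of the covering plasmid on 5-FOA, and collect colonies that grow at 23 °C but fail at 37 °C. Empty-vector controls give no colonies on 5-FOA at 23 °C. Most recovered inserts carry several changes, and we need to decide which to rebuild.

1. Read the empty-vector control. Complete loss of a gene can cause heat sensitivity when the gene is needed only in the heat, and in that case nulls belong on the shortlist. Here, cells without the gene cannot grow even at 23 °C. Every usable allele must retain function, so the usual search for a heat-labile product applies.
2. Retransform each plasmid into fresh cells and repeat the shuffle. This establishes that the phenotype travels with the insert.
3. Rank conserved missense changes first, especially at buried positions or binding surfaces. These often leave a protein functional in the cold and unreliable when warm.
4. Set aside changes expected to abolish the product, since a true null could not have supported the colony. A short terminal truncation may retain function and can be tested later.
5. Rebuild the leading substitutions singly, and spot dilutions beside the wild type at both temperatures. This separates causes from passengers. If none reproduces the defect, try combinations, because mild effects can add up.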